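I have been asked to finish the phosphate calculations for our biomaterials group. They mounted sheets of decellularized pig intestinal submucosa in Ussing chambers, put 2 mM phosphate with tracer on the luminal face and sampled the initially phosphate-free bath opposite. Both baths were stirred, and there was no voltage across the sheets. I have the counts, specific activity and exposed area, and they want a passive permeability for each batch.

Could anything besides diffusion be carrying this phosphate? In living intestine at 2 mM, it could. A sparse transporter running at saturation may account for much of the absorption, and I would need to compare fluxes under opposite gradients before calling it passive. These sheets are decellularized, though. With no living epithelium, there is no active route, so the direction already measured answers the question.

I will do the ordinary calculation. First I convert counts to nanomoles using the specific activity, allowing for what each sampling removed. Then I fit cumulative amount against time over the steady interval in which the donor is essentially undepleted and the receiver is still dilute. Dividing that slope by area gives J, and P = J/C. Using seconds, square centimeters and C = 2,000 nmol/cm³ gives me cm/s.

I will send the group each batch's passive permeability with its spread across sheets. I will also state the temperature, pH and stirring conditions so that later batches can be measured the same way.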